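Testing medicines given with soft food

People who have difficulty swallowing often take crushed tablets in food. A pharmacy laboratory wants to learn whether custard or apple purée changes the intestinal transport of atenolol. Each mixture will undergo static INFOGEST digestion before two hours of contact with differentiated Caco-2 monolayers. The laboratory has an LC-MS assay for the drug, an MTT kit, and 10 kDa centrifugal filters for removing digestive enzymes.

Use 3 kDa filters for this work. A 10 kDa membrane retains intact enzymes, yet its filtrate can sharply reduce transepithelial electrical resistance (TEER) at 1:10 while MTT remains normal. Drug leaking between cells would then be counted as absorption. The tighter membrane may retain small bile micelles and enzyme fragments, but that explanation is untested.

1. Digest water in parallel with the mixtures and treat it identically.
2. Centrifuge the finished digests at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Assay the drug before and after, since anything bound to protein or carried in micelles may be lost.
4. Pass the filtrates through 0.22 µm filters and store them at −80°C.
5. Dilute 1:10 in serum-free, phenol red-free DMEM. If the assay requires a simpler buffer, revalidate the barrier in it, especially if it is low in calcium.
6. Wash the monolayers and measure TEER immediately before and after a pilot exposure of the intended length. Include medium-only wells, because washing itself disturbs resistance.
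7. Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before). Accept a condition only when this value and viability both reach 80% of control.
8. Dilute further after any failure. If the water digest fails, suspect the digestive fluids. If only a mixture fails, suspect its food or tablet components.

Tolerance of 1:5 depends on the food and must be tested. Centrifugation or freezing alone requires about 1:40, which costs signal, and acidification adds nothing to ultrafiltration.

These dilutions rest on limited evidence about barrier integrity rather than transport, and laboratories have had mixed results. Confirm them with your own pilot, validating fatty or polyphenol-rich foods separately.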